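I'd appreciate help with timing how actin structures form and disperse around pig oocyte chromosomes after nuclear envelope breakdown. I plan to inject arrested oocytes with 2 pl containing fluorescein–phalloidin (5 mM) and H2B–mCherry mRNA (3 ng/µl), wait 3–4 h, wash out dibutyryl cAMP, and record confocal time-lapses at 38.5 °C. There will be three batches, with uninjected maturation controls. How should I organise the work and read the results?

Let's start with how much probe ends up in the cell. A pig oocyte about 120 µm across holds roughly 900 pl, so 2 pl of 5 mM phalloidin gives around 11 µM. We can set that beside a rough total actin concentration of tens of micromolar to 100 µM, only part of which is polymerised. The dissociation constant is well below micromolar, so most of the probe will bind, occupying a substantial fraction of filament subunits.

Could we tolerate that? We would need sparse labelling that leaves turnover alone, but phalloidin strongly suppresses subunit loss, opposes cofilin and draws monomer into polymer, even below full occupancy. Dynamic filaments normally turn over in seconds to minutes, while we would give the drug 3–4 h before release and many more before envelope breakdown. Stabilised cortical and cytoplasmic filaments could then tie up both probe and monomer. New structures around the chromosomes may be stunted or poorly labelled, and those that form may linger. Uninjected controls could reveal a maturation defect, but normal polar body extrusion would not validate the actin timing.

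We also have only about 6 fg of histone mRNA, roughly several thousand copies. That may give a dim signal initially, but expression continues before breakdown, and a pilot will settle it.

As planned, then, we would be timing drug-stabilised actin, most likely with delayed or absent dispersal, so we should replace the phalloidin before running the three batches. We can titrate EGFP–UtrCH or Lifeact mRNA to the lowest useful signal, since these also perturb actin at high levels, and check that timing holds across doses. We then image every few minutes around envelope breakdown, set that as time zero for each oocyte, and score onset, peak and dispersal. Uninjected siblings, fixed at matching stages and only then stained with phalloidin, will tell us whether the same structures appear and disappear naturally.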